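Chromatin researchers naturally assume that a nucleosome protects about 150 base pairs from nuclease. Fragile nucleosomes, however, yield shorter pieces even in light digests. The standard size filter removes these, and occupied promoters appear depleted. Any filter modelled on sturdy specimens can erase the delicate class in this way.

**Exercise**

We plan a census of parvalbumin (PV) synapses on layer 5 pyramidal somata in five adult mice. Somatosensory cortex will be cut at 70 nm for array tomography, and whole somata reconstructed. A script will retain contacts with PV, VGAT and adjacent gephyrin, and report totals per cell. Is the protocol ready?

**Solution**

The script discards candidates on one property before anyone inspects them. Gephyrin acts as the fragment filter, and scaffold-poor synapses are the fragile nucleosomes. The somata could therefore appear less innervated than they are, and by larger boutons.

Revise it first. Even with array tomography, gephyrin can be undetectable at roughly 20–35% of somatic inhibitory synapses, PV synapses included. Because laboratories differ on this, measure the fraction locally and apply no fixed correction.

Short DNA fragments can be recovered from existing reads, but this repair needs extra stains. Add GAD, synapsin and GABA-A receptor α1. For each PV bouton, require GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent α1 on at least one. Enter gephyrin in its own column, and check some negative contacts by electron microscopy.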